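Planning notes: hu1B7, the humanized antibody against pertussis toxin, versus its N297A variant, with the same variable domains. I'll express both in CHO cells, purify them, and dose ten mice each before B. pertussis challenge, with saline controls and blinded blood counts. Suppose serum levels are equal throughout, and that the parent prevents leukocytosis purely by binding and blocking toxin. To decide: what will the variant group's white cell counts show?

N297A removes the conserved glycan from the CH2 domain of the Fc. That largely abolishes Fc gamma receptor binding and strongly reduces complement activation, while leaving FcRn recycling essentially intact.

Could it also weaken the grip on the toxin? Constant region changes occasionally influence affinity, but this substitution lies beyond the flexible hinge, far from the binding site. The variable domains and CH1 are unchanged, and the antibody remains bivalent. To alter the counts, affinity would have to fall enough to leave substantial toxin free at a dose where the parent protects, and losing this glycan gives no reason to expect that.

With equal serum levels and protection that depends only on blocking, the variant keeps everything it needs. Its group should have white cell counts about as low as the parent group's, within ordinary mouse-to-mouse scatter. Saline controls should develop marked leukocytosis, with both antibody groups well below them. That outcome would mean Fc effector functions are dispensable for preventing leukocytosis in this model.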